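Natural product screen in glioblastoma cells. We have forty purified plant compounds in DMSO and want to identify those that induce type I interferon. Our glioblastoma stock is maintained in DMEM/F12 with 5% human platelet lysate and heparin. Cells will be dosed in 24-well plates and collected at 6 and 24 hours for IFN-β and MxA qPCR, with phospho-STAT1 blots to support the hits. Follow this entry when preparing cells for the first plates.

Most people would keep the usual medium, match the DMSO, and perhaps halve the lysate during dosing. However, human platelet lysate (hPL) can itself activate IRF3 and STAT signalling and raise IFN-β and MxA in glioblastoma cells, and 2.5% still triggers signalling. Stimulated vehicle wells can hide hits, while primed cells might overreact. Establish the screen in fetal bovine serum (FBS) instead.

1. Thaw into the familiar medium to help recovery. At the first passage, start one flask in 10% FBS without heparin and keep another in hPL for comparison.
2. Grow the FBS flask for two or three passages to let activation subside. The time really needed is unknown.
3. Plate unstimulated cells at one density in FBS, hPL, and FBS plus heparin, and collect at 6 and 24 hours. Heparin gets its own condition because its role is unresolved.
4. Measure IFN-β and MxA in three independent cultures, and blot phospho-STAT1, total STAT1 and a loading control. Total STAT1 distinguishes more protein from more phosphorylation.
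5. Calculate 2^(−ΔΔCt) with the FBS vehicle as the calibrator for every medium. This is essential, because hPL normalised to itself reads as one however active it is.
6. Require a low FBS baseline over successive passages. If it remains high, adapt for longer or obtain cells never grown in hPL, since activation may linger.
7. Verify that added interferon raises phospho-STAT1 and MxA and that transfected poly(I:C) induces IFN-β. Without these controls, a negative screen means little.
8. Bank the adapted cells. Seed and dose in a single FBS lot, with matched DMSO and no hPL in vehicle wells, to keep the baseline consistent.

The supporting evidence is slim, and the effect on screens is inferred. You may keep hPL if your own baselines are equally low and the responses similar. If it is unavoidable, confirm hits without it and use early passages, because proliferation can decline by around passage five.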